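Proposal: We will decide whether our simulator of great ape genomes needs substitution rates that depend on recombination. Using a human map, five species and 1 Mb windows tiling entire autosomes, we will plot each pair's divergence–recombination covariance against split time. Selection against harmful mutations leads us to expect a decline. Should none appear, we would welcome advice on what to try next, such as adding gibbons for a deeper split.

Review: Each covariance lumps together regions that need not respond alike, and contributions of opposite sign subtract from one another. Microbiologists meet this when antibiotic-treated bacteria shift their light-scattering spectra in opposite directions. The average barely moves, and a susceptible culture looks resistant.

Your opposing populations may be the chromosome ends and the interior. Ape chromosome ends recombine heavily and diverge roughly 5% faster, probably partly through GC-biased gene conversion. That pushes the covariance upward, and you could omit a real interior dependence from the simulator. A deeper split would not cure this, because the excess at the ends accumulates with time too.

Excluding the ends can go beyond flattening the trend. The interior covariance can be negative and grow more so with split time, as purifying selection would predict. Support across laboratories is uneven, so make testing this your fallback. Plot divergence along each chromosome to locate any upturn, recompute the covariances on the middle half, and try several boundaries near the upturn. Check whether exon density or GC content accounts for any decline. Then report interior and full-length slopes separately, and judge the simulator against each.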